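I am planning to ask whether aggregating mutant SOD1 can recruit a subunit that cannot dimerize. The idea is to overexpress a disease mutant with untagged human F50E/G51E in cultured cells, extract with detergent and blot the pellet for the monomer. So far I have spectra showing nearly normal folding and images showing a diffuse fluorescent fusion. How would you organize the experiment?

Begin with the monomer alone, because it can fill the pellet unaided. After 48 hours of overexpression in HEK293FT cells, expect it to be roughly as insoluble as A4V. Neither your spectra nor your images exclude this, since a protein can resist detergent without forming visible inclusions.

1. Express the untagged monomer, wild type and A4V separately, using your planned cells, expression level, harvest time and detergent.
2. Calculate each aggregation index as pellet signal divided by supernatant signal. Keep your proposed readout only if the monomer is close to wild type. Lower expression is worth trying, but it is not an established remedy.
3. If the index stays high, measure it with and without mutant at 24 and 48 hours. Do not subtract a fixed background, because each protein can alter the other's solubility.
4. Test association separately with fluorescent fusions. Apply 0.1% saponin for 30 minutes, fix, and look for monomer retained in mutant inclusions. Include each fusion alone and swap the tags. A result that depends on the tag is inconclusive.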